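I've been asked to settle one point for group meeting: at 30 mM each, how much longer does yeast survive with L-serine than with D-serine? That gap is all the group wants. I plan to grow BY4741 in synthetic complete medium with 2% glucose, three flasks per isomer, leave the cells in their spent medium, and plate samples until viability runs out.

Does it matter that D-serine prolongs survival on its own at 10–30 mM? It would if I were reporting L-serine's whole benefit, because subtracting an active control would shrink the answer, and I'd need untreated flasks as my baseline. But I've been asked for the gap between the isomers at one dose, and whatever D-serine does belongs in that comparison. I'll age the six flasks together, subtract the D-serine mean lifespan from the L-serine mean, and present the difference, with a confidence interval, as L-serine's advantage over D-serine.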